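A protein looks scarce whenever the site used to detect it is covered.

In the hippocampus, standard fixation leaves many neurons unstained for nitric oxide synthase although they contain it. Short, mild fixation reveals the enzyme, so the stronger treatment probably obstructs the places where antibodies attach.

Where alpha-synuclein is clumping, nerve endings can appear vacant with an antibody directed beside the clump's core, yet merely dimmer with one directed farther away. Burial of the first site possibly exaggerates the loss.

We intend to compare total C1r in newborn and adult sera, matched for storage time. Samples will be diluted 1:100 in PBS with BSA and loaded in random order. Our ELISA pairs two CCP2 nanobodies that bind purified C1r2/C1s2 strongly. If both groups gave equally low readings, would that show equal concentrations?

Both groups are judged through one region of a protein held in a complex. If that region is inaccessible, different amounts can yield the same faint signal.

- C1r matches the enzyme or alpha-synuclein.
- CCP2 matches the vulnerable antibody site.
- Assembly into C1 matches fixation or clumping.

Both readings could be underestimates, erasing a real difference.

Strong binding to the tetramer doesn't prevent these nanobodies from failing in serum at 1:100, probably because C1 hides their epitopes. Unlike fixation, this assembly is easily undone. Dilute sera and standards in buffer with 5 mM EDTA and no calcium, and compare groups only when readings fall within the curve and agree across corrected dilutions.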